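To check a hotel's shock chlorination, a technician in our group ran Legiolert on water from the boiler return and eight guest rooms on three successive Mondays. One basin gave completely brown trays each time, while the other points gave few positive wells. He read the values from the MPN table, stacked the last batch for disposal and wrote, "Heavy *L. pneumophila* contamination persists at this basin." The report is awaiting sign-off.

Wells turn brown when *L. pneumophila* grows, but also when certain other bacteria do. One colonized faucet can therefore saturate trays weekly even while positives elsewhere are genuine.

Retrieve the stack before signing. At BSL-2, test random positive wells of both sizes from every tray by species-specific PCR. Where all pass, give the MPN and number tested. Where any fail, check the rest and recompute from confirmed wells, or report no concentration. Flag the earlier Mondays as presumptive, resample, and judge the chlorination on confirmed results only.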